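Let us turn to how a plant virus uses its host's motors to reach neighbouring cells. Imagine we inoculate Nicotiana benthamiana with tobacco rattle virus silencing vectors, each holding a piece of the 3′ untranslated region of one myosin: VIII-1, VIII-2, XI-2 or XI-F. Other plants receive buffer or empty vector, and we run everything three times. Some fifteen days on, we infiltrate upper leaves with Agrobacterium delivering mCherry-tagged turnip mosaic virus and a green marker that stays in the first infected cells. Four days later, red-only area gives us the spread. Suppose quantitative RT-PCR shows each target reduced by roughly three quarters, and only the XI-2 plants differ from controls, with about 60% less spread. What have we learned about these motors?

The obvious reading is that turnip mosaic virus needs myosin XI-2 to move efficiently between cells. The green marker shows us where infection began, so red-only tissue represents cells the virus reached afterwards. The empty-vector plants tell us that tobacco rattle virus itself does not account for the reduction, as do the three other silencing constructs.

We might wonder whether we have blamed the right gene. Myosins form a family, and silencing works through small RNAs of roughly 21 to 24 nucleotides that can act on any closely matching transcript. If our XI-2 fragment shared such stretches with a relative, and suppressed it strongly, that relative could be the motor that matters. But we took our fragments from the 3′ untranslated regions. Family members resemble one another most in the sequence encoding the motor domain, while their untranslated ends generally diverge too far for effective cross-silencing. A near-identical duplicate of XI-2 in this allotetraploid plant might be silenced too, but we would still call that motor XI-2. Nor is XI-F, VIII-1 or VIII-2 a plausible hidden culprit, since directly reducing each left spread unchanged.

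The first reading therefore holds. Myosin XI-2 contributes substantially to cell-to-cell spread, with a three-quarters reduction in its transcript costing the virus about 60% of its advance. For the other three myosins, we find no requirement at this depth of silencing.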